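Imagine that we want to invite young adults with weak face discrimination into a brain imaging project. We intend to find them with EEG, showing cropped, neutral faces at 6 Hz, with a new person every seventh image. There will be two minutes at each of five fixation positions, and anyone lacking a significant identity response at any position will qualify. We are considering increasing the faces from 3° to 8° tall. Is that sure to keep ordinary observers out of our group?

No. You should make the change, but you must also change who qualifies.

Consider what happens without it. At 3°, the identity response is so weakened that the large majority of young adults miss significance somewhere. Your rule would send most of the campus to the scanner. And you would have no warning from the base response, which is significant almost every time. It may be that a glance can't extract such fine detail. It may be that people discriminate perfectly well and less signal appears at the scalp. Larger faces help on either account.

Now, why isn't 8° a guarantee? Detection roughly levels off at 6.7°, and about a third of people still miss at one or more of five positions. A single miss remains poor evidence of impairment.

So here is the procedure. First, choose a height between about 6.7° and 12°. Your 8° is fine, and comes to 14 cm at a distance of one meter.

Second, record with fixation on the left eye, the right eye, just below the nasion, the nose and the mouth. Should you have time for only one, take the point below the nasion. It works for most people, although we don't know that it is best.

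Third, pool the occipitotemporal electrodes. The identity rate is six divided by seven, about 0.857 Hz. Add its first nine harmonics, except the seventh, which coincides with the image rate.

Fourth, compare that sum with the corresponding sums in neighboring frequency bins. Subtract their mean, divide by their standard deviation, and require more than 1.64 for each person and condition.

Fifth, when someone fails, see whether the failure repeats. If it does, try the other positions, with two recordings at each.

Use the 8° faces, then, and invite as possible weak discriminators only those whose failures persist across recordings and positions.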